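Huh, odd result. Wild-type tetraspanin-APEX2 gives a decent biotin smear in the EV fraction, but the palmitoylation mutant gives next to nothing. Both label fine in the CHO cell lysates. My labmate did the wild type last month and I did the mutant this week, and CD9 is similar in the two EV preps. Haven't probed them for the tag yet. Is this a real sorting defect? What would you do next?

It could be real, since palmitoylation can affect tetraspanin trafficking, but you can't tell yet. Genotype is confounded with operator and date, and similar CD9 only suggests that you recovered similar amounts of vesicles. I'd first blot both existing EV preps for the tag, alongside their cell lysates, loading equal cell equivalents. Compare the EV-to-cell tag ratio for each construct, using CD9 to check recovery.

If the mutant is present at wild-type levels, it sorts fine and the problem is labelling. Given the different hands and weeks, that is my slight favourite. Ask whether your labmate pelleted the EVs before labelling while you added the reagents to the dish. Labelling in the dish can give a good cell smear but blank EVs, possibly because they're so dilute in the medium. Also compare notes on peroxide age, leftover medium or quencher, and storage. Repeat on concentrated, pelleted EVs, covering the intact pellet with 500 µM biotin-phenol in PBS for 30 minutes, then fresh 1 mM peroxide for one minute. An Amplex Red assay on unquenched, detergent-lysed EVs will show whether the enzyme is active. If it is, and fresh reagents don't help, consider altered orientation or fewer nearby proteins.

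If the mutant is scarce in EVs but abundant in cells, a trafficking defect becomes likely. Check surface staining and an ER marker, because a mutant stuck in the ER labels cells perfectly well but never reaches the sorting step. If it is low in cells too, or clipped, match expression or address stability before interpreting the EV result.

Whatever the blot shows, I'd then have one person run wild type and mutant side by side, with the same cell density, collection time and reagents, pelleting both before labelling. Include untransfected cells and no-peroxide controls, and save an aliquot before labelling for the tag blot. If wild type also fails this time, it's the procedure. A consistently lower EV-to-cell ratio across three independent preps, with normal surface delivery, would convince me of a sorting defect.

If your bait is CD9 itself, make sure you are normalising to the endogenous band, or use syntenin or Alix instead.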